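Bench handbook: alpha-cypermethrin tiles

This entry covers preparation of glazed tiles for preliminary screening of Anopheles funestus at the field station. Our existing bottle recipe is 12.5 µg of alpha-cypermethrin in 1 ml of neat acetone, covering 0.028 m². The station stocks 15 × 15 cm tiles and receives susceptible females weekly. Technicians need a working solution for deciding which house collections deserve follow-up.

1. Confirm the diluent. Insecticides requiring MERO lose much of their potency on tiles and need recalibration. This pyrethroid uses neat acetone, so ordinary area scaling applies.
2. Spread 1.125 ml of an 8.9 µg/ml solution on each tile, because this reproduces the bottle's roughly 0.45 mg/m².
3. Keep drying, exposure and scoring times fixed so that runs are comparable.
4. Include solvent blanks and susceptible females to detect handling deaths and weak coatings.
5. Run standard bottles alongside for formal reporting, since tile discriminating doses remain unvalidated.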